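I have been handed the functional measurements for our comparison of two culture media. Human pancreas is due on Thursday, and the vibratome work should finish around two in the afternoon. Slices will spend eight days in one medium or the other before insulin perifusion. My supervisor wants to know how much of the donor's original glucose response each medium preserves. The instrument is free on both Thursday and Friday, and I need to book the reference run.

Thursday feels closest to the donor, but secretion will still be depressed from cutting, and I cannot count on preincubation and flushing to bring it back. Both media would look better than they deserve.

I'll book late Friday afternoon. The reference slices will get 24 hours of culture on oxygen-permeable bases, followed by the normal washes. I'll normalize each trace to its average basal insulin and compare day-eight areas with Friday's.

Support for this timing is thin, and the best interval is unknown, so I'll run consecutive slices on Thursday to see the difference myself.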